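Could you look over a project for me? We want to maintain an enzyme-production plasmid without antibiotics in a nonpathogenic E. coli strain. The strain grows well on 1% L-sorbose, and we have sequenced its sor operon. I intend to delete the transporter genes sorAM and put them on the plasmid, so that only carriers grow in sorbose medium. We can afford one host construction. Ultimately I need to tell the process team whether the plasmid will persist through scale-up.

Build the system around sorE, the sorbose-1-phosphate reductase gene. Cells without sorAM can still grow on sorbose, probably through other phosphotransferase systems, so plasmid-free cells could escape your selection. Avoid sorD too, since sorbitol metabolism has a counterpart. The evidence across strains is thin, so check your host.

1. Delete sorE in frame and place it on the plasmid. Confirm rescue on sorbose and normal host growth on glucose.
2. Incubate washed, plasmid-free cells on sorbose alone for about 72 hours, beside the parent and a no-carbon control.
3. Grow host and carrier separately in broth with and without sorbose. Divide each supplemented curve's area by the unsupplemented area. A host value reproducibly above one suggests leakage, while one below one shows sensitivity, possibly from trapped sugar phosphate.
4. If the host is sensitive, titrate sorbose to find where carriers benefit and the host is unharmed.
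5. Compete them in process medium with and without sorbose, adding another carbon source where needed. Divide the final host-to-carrier ratio by the starting ratio.

If sensitivity remains, tell the team that retention reflects both feeding and inhibition.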